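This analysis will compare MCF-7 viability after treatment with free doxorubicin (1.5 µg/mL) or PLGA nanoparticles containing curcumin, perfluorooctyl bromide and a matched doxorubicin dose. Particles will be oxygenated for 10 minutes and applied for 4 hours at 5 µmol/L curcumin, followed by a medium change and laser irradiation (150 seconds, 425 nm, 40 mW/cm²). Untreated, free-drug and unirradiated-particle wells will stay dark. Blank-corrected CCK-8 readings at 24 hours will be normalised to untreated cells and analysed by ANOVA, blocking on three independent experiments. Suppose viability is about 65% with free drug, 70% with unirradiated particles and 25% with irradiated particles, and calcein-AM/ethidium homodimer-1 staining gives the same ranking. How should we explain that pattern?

Let's follow a cell through the day. For four hours it takes up particles, whose PLGA shelters curcumin from breakdown in the medium. Doxorubicin starts reaching its nucleus. We then wash away the external particles, and the cell receives 150 seconds of light near curcumin's absorption peak. Excited curcumin generates reactive oxygen species, and the damage develops into death by our reading.

Could the light alone do this? We deliver 6 J/cm². Cellular flavins and porphyrins absorb blue light, but substantial killing generally takes tens of joules per square centimetre or more. Even complete absorption would warm a few millimetres of medium by only roughly 3 to 5 degrees, and actual absorption is far lower. Going from 70% to 25% means losing nearly two thirds of the remaining viability, well beyond what either effect is likely to cause. A light-only well would confirm that.

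Is the loaded oxygen still there? Perfluorooctyl bromide merely dissolves oxygen, and such tiny particles equilibrate with their surroundings long before four hours pass. Our cell has ordinary dissolved oxygen to support the photochemistry, but we cannot credit the preloading.

We should therefore explain the pattern as doxorubicin toxicity plus light-activated killing by the particles, most likely through curcumin photosensitisation. In the dark, the particles perform about like free drug, at 70% versus 65%, and irradiation supplies the large extra effect. The matching live/dead staining supports real death beyond metabolic suppression. These groups do not establish synergy or a benefit from oxygenation.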